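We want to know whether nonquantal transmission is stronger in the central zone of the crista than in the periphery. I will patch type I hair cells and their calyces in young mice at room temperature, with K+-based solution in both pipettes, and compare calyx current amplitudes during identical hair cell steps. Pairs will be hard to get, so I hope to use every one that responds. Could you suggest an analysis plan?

Admit pairs according to the state of the hair cell electrode, with one rule for both zones. Under your conditions, depolarizing a pipette whose seal has failed still produces realistic inward calyx currents in at least some pairs. If seals fail more often in one zone, keeping every responder could create a regional difference or hide one.

1. On either side of each protocol, disable leak subtraction and whole-cell cancellation and deliver ±10 mV steps from −100 mV.
2. Collect a raw current–voltage series from −130 to 0 mV at 10 mV intervals.
3. Require more than 100 MΩ of seal resistance, membrane capacity transients and nonlinear voltage-gated currents. For cells filled with 4-AP, with or without TEA, require just the first two.

Expect an entirely open pipette to pass around −10 nA at −100 mV, with no membrane transients. Keep the same checks if you later try a K+-free solution, which cannot be assumed to protect you.

Make these decisions with the calyx traces hidden, then compare the zones using the accepted sweeps alone.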